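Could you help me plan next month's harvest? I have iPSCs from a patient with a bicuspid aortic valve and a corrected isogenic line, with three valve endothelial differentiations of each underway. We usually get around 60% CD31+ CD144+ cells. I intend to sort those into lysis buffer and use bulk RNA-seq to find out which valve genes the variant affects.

Subdivide that population before lysing it. It includes vascular endothelium, and if your lines make different amounts, the difference will look like gene regulation by the variant.

1. Add LEPR, which covers valve and chamber endocardium, and the vascular marker CLDN5 to your CD144 and viability stains. Do not use NPR3 for selection, as the valve cells you need lack it.
2. Buy antibodies to extracellular epitopes and try them on unfixed cells. Include known vascular cells to prove that CLDN5 staining works.
3. Within live CD144+ singlets, place both thresholds using fluorescence-minus-one controls.
4. Sort LEPR+ CLDN5− cells for your main comparison and CLDN5+ cells into a second tube. Record each batch's vascular percentage.
5. Check by qPCR that both tubes express CDH5, with LEPR and ADGRG6 higher in the first and CLDN5 and PDGFB higher in the second.

Rehearse this on both lines, since the sort has not been widely validated. Chamber cells can still be present, so write "endocardial-enriched" in your methods.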